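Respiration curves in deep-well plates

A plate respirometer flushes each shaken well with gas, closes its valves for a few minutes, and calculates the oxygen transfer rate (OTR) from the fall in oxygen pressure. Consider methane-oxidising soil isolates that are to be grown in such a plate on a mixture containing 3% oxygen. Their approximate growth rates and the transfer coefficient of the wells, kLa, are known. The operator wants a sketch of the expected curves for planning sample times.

The usual sketch joins an exponential to a flat ceiling at a sharp corner, which at 3% oxygen overstates how long growth stays unrestricted. Calculate the ceiling as kLa × C*, where C* is dissolved oxygen at saturation with this mixture. Then draw a shoulder that bends towards it over several hours, and sample before the bend. Headspace oxygen falls during each closure and as respiration increases, weakening the driving force and probably contributing to the rounding. The evidence is limited and comes from flasks, so check a pilot well's curve and raw oxygen readings.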